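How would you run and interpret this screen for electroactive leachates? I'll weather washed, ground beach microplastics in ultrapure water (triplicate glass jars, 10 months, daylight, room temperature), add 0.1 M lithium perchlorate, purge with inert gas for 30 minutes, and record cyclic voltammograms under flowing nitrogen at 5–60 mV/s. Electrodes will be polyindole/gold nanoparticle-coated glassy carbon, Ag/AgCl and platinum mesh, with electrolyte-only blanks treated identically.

I'd run it as you describe, and count as a hit any peak or shoulder that appears in all three leachates and clearly exceeds the variation among blanks. That would mean the beach material releases something that reacts at this electrode or alters its response.

My first thought is the background, because polyindole has its own redox response, and gold oxidises and reduces if you sweep far enough. But your blanks have the same coating and electrolyte, so those features will be there for comparison. Could dissolved oxygen give a false reduction wave? Thirty minutes of purging is ample for an ordinary cell, the nitrogen keeps air out, and any remaining trace is shared with the blanks. I wouldn't expect it to change the reading.

In practice, I'd cycle the electrode in electrolyte until the trace settles, staying within a window where the film is stable. Then I'd record a blank followed by a leachate, using the same potential limits and order of scan rates for each jar. I'd keep the first sweep as well as later ones, since compounds such as phenols often give their clearest oxidation peak on the first pass.

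Next I'd look at how the blank-subtracted peak current varies from 5 to 60 mV/s. If it follows the square root of scan rate, rising about 3.5-fold, that suggests a species diffusing from solution. If it rises about 12-fold, that points to something adsorbed or a process in the film. A matching return peak suggests a chemically reversible couple, while a lone peak that shifts with scan rate suggests an irreversible reaction.

A trace matching the blank means nothing was detectable in that window at that concentration. For positives, report the peak potentials against Ag/AgCl and the currents with their spread across jars, then take those leachates forward for chemical identification.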